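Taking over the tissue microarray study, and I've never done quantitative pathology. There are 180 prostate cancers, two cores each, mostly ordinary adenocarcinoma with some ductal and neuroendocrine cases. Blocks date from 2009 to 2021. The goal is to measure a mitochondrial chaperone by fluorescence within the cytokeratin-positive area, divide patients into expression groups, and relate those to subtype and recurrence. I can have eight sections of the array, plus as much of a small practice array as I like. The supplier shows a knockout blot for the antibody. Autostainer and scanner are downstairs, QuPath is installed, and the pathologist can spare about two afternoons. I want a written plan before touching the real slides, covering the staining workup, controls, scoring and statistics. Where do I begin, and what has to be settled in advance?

Begin with the clinical table, because recurrence events limit what you can conclude. Define recurrence, count events and subtypes, and fix one primary question. Fifty events support roughly five model parameters, and the ductal and neuroendocrine comparisons will probably be exploratory.

A knockout blot doesn't validate tissue staining, so test formalin-fixed, paraffin-embedded knockout or knockdown cell pellets against wild type. On the practice array, compare pH 6 and pH 9 retrieval across about four dilutions, looking for granular cytoplasmic signal overlapping a mitochondrial marker such as TOMM20. Keep that marker alongside pan-cytokeratin and DAPI to distinguish more chaperone from more mitochondria. Put the chaperone in far-red, where autofluorescence is lowest, and run no-primary and single-stain controls. Check that your mask captures neuroendocrine tumour, where cytokeratin can be weak or dot-like. Also work up a second antibody against a different part of the chaperone, since even a specific antibody could misrank tumours if its epitope is less accessible in one subtype.

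Allocate one section to H&E, one to the main stain, an adjacent one to the second antibody, one to an independent repeat, one to a no-primary control and three to reserve. Stain soon after cutting, include the pellets in every run, and scan at fixed, unsaturated exposures.

Use the pathologist's first afternoon to confirm subtypes and mark tumour, since benign glands are also cytokeratin-positive, and the second to review your masks. In QuPath, dearray, verify the map orientation and measure background-subtracted mean intensity in cytokeratin-positive tumour, blind to outcome. Set exclusions beforehand, such as folds or fewer than 100 tumour cells. Average each patient's cores, report their agreement, and accept a single core if its partner is lost.

Make continuous expression the primary analysis, using Cox regression adjusted for grade group, stage and PSA as events allow. Use prespecified tertiles for Kaplan-Meier plots, because hunting for the best cutoff inflates significance. Plot intensity against block year and adjust if needed, since older blocks can stain more weakly and also have longer follow-up. Cross-tabulate the two antibodies' tertiles by subtype and repeat the analyses with the second. If effects differ much in size or direction, report them separately as staining with each antibody, since they may not reflect abundance.

Have a statistician read the plan, then run the practice array all the way to exported numbers before cutting the real sections.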